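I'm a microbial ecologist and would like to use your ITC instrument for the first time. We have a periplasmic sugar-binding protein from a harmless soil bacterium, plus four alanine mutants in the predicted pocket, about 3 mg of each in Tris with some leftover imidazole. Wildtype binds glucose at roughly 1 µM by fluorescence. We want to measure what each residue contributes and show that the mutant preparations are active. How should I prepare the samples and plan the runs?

You should have enough for duplicates on a small-cell instrument.

1. Dialyse everything together into phosphate or HEPES with 150 mM NaCl, removing imidazole. Dissolve glucose in the final dialysate a day ahead so its anomers equilibrate.

2. Spin samples and measure A280. Bring 350 µL per run, plus spare dialysate.

3. Run wildtype first, using 20 µM protein, 200 µM glucose and nineteen 2 µL injections at 25 °C, plus a glucose-into-buffer blank. Low stoichiometry suggests copurified sugar, removable by unfolding and refolding.

4. For weak mutants, try 50 to 100 µM protein and 5 to 20 mM glucose, fixing stoichiometry at one. Each contribution is RT ln(mutant Kd/wildtype Kd).

A flat trace cannot distinguish lost binding from misfolding, so check folding by CD or thermal melt.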